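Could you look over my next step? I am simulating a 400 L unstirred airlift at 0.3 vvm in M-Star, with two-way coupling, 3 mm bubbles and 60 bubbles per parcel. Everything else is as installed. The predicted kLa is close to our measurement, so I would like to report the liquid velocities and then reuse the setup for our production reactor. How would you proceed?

Hold off on those velocities until you have checked the third-law coupling exponent, n. As installed, M-Star has used 0.5, meaning that your 60 bubbles exert the force of about eight. Your circulation could be around half what individual tracking would give. The kLa match offers little reassurance, because weaker circulation keeps more bubble surface in the liquid.

Rerun the pilot with n = 1, which should bring the velocity back with only a modest change in kLa. Then track bubbles singly, in a smaller geometry for both cases if needed, and compare averaged velocity, holdup and kLa separately. Keep parcels as small as you can afford.

For production, begin at 1 again, but look for an erratic free surface or local gas fractions greater than one. If it is unstable, try 0.9. Parcels of N bubbles then pass on only N^(−0.1) of their force, so run several sizes and fit mean velocity to U = U₁N^β. Treat U₁ as a loose estimate for individual bubbles, and test your final size and exponent together against measured circulation and holdup.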